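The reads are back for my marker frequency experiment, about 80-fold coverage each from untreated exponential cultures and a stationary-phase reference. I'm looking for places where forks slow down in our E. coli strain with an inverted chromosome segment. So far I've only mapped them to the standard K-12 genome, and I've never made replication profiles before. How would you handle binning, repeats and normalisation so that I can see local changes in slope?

I'd plot log2(exponential/stationary) in 1 kb bins, in your strain's own chromosome order. On K-12 coordinates, the inversion produces false jumps and a reversed slope.

1. Locate the breakpoints from split reads or discordant pairs, reverse-complement that segment in the reference and remap everything.

2. Count each fragment once, keeping mapping quality of at least 20. With 150-base paired reads, expect about 270 fragments per bin, or roughly 9% counting noise in the ratio. Pooling to 10 kb brings that near 3%.

3. Mask bins overlapping rRNA operons, IS elements and other repeats, plus those below half or above 1.5 times the stationary median. Treat them as missing in every sample.

4. Scale each library by its total retained counts, then take the ratio. Plot the stationary sample alone first, because any residual origin-to-terminus gradient will flatten your slopes.

5. Overlay a loess curve spanning 50 to 100 kb, wrapping around the circular ends. Measure slopes by segmented regression on the unsmoothed bins, fitting each replichore separately.

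Slower forks give a steeper decline, and a strong pause gives a step down, although fork loss or degradation can look similar. In steady growth, speed in kb/min is 1/(doubling time in minutes × absolute log2 slope per kb).

Trust features that recur across replicates, ideally absent from the uninverted parent. Look first at any rRNA operons now facing the fork and any reversed ter sites.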